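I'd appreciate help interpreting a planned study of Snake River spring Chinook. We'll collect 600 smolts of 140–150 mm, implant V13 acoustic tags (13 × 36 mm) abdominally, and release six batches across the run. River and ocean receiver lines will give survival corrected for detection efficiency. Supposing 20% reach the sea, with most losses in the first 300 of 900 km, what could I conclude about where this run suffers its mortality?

I'll start with what each fish has to carry. A Chinook smolt of 140–150 mm weighs roughly 30 g, and a V13 weighs roughly 10–11 g in air. That is about a third of body mass, whereas tolerable burdens for juvenile salmon are usually put at a few percent, perhaps approaching ten. The tag is also a quarter of the fish's length and nearly as wide as its body.

Could that change the result enough to matter? Fitting 4–5 mL of rigid tag into that abdomen would compress the gut, strain the incision and crowd the swim bladder just when extra buoyancy is needed. I'd expect poor swimming and feeding, ruptured wounds, expelled tags and heavy predation, if the incision can be closed at all. Much of this would happen within days to a couple of weeks, while the fish cross the first 300 km. Tagging could therefore cause most of the early losses, and the apparently safer lower river could reflect the earlier removal of the worst affected fish.

I wonder whether the design would reveal this, but all six batches carry the same burden, so they could agree and all be biased. Correcting for detection efficiency accounts for tags that pass receivers unheard. It cannot distinguish a natural death from a tag-induced death or a shed tag.

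So I could conclude only that 20% of these heavily burdened fish reached the sea with working tags. That probably understates the run's survival, and it would not locate the run's mortality. I'd switch to tags of roughly 0.2–0.7 g, such as JSATS types, checking receiver compatibility and battery life for the ocean lines. I'd also hold dummy-tagged fish to measure deaths and shedding, and compare reach survival with PIT-tagged fish released alongside.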